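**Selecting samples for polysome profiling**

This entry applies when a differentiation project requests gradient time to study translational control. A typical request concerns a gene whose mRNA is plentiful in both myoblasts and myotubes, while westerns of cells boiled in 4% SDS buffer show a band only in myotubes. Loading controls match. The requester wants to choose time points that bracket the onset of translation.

1. Check protein recovery before choosing time points. SDS lysis can underreport a target despite matched loading, so an apparent onset may really be a rise from low to high.
2. Prepare the usual buffer and a version containing 300 mM NaCl (0.6 mL of 5 M stock replacing water in 10 mL). Do not substitute KCl, which precipitates SDS.
3. Divide washed cells from each stage equally between the buffers. Match volumes, sonication and heating to isolate the effect of salt.
4. Blot equal cell equivalents side by side. Measure entire unsaturated bands against the loading control, because salt can distort lanes.
5. Repeat the comparison, since the supporting evidence is qualitative and comes from a single protein. If salt consistently helps, verify the band by knockdown and redo the time course in that buffer. If it does not, retain the original buffer and call the early protein undetectable under those conditions.
6. Choose time points from the verified blots. A specific myoblast band means that some protein is already being made before differentiation.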